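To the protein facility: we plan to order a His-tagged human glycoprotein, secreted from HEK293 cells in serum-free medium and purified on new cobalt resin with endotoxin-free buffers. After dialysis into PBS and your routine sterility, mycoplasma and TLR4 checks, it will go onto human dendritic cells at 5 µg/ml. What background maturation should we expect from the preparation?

Imidazole from the elution is the usual worry, but your dialysis takes care of that.

More interesting is that a test of one receptor will precede work on cells with many. A narrow test passes anything that acts by another route. With protein from "endotoxin-free" E. coli, this lets stimulants through, probably bacterial lipoproteins, and their effect can be attributed to the protein. That is why those preparations need polymyxin B resin and a check on CD14-rich monocytic reporters.

For that to happen, however, bacterial material has to enter the preparation. Your host is a human cell line, and your resin and buffers bring no bacterial lysate with them. Expect background maturation close to that with PBS, although the glycoprotein may have an effect of its own. We will purify and release it as you describe, and you can use it at 5 µg/ml beside your normal buffer and positive controls.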